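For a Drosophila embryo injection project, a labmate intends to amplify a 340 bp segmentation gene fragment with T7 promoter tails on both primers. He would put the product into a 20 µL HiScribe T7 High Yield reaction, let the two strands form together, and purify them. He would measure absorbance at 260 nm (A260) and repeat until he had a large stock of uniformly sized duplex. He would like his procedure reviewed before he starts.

His primers would leave the promoters facing each other across one target, which is costly for a large stock. In this reaction, an outward-facing pair with two target copies produces some three to seven times more double-stranded RNA.

I recommend a plasmid with back-to-back T7 promoters separated by 225 bp. Each should read through its own fragment into a T7, rrnB T1, T7 terminator series. The fragments need the same left-to-right orientation, or the strands will be identical and cannot pair. He should verify both copies and linearize without cutting off the terminators.

Each reaction needs 250 fmol of DNA and two hours at 37°C, then 2 U of TURBO DNase for 20 minutes at 37°C. RNase T1 treatment should precede purification. At 340 bp, terminators reduce the larger species seen with run-off templates, but that benefit requires trimming the single-stranded tails.

He can calculate micrograms as A260 × 46.52 × dilution factor × mL and check size on a native gel. He should order the insert instead of the primers.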